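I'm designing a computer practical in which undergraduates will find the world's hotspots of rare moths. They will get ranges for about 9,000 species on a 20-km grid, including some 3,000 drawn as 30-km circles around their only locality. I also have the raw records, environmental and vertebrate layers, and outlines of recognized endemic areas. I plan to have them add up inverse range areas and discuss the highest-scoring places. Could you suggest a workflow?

Build the practical around the choice of weight. With so many one-locality species, inverse range area can give a map dominated by small, isolated hotspots. Each circle covers 2,827 km², so in any cell it occupies, that moth counts about 70 times as much as one ranging over 200,000 km². Such specks may mark where people collected, although some could hold true narrow endemics.

Have the students work through these steps.

1. Calculate each species' range area, A, in km².
2. Give each species the weight 1/(A + c). Use c = 0 for your original map and c = 60,000 km² as the first alternative, which shrinks that 70-fold difference to about fourfold. Add runs at 15,000 and 120,000 km², since the starting value has not been established for moths.
3. For each run, sum the weights in every cell, project to equal area, and mark the top 10% of land area as hotspots.
4. Overlay record density and the recognized endemic areas.
5. Choose a map. If the original has few specks, keep 1/A. If the land around the specks is well surveyed and lacks those moths, use a small constant or none. If the specks sit on collecting sites surrounded by unsampled land, pick a constant that fades them while known small centers remain. Too large a value pushes the map toward a plain species count.

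The constant is a partial remedy, so advanced students can estimate the sampling bias that remains. Have them fit a spatially cross-validated random forest predicting log rarity from sampling density, climate, elevation, biogeographic realm and vertebrate rarity. They then predict with density at its maximum everywhere and see which hotspots leave the top 10% in that scenario.

Give most of the session to step 5. If the timetable leaves no room for comparing maps, have everyone use 1/(A + 60,000).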